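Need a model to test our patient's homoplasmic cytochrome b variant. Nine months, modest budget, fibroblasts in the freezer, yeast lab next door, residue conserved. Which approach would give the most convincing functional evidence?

I'd make transmitochondrial cybrids from the fibroblasts. A defect that follows the patient's mtDNA into a standard nuclear background is strong, widely accepted evidence, and it is achievable in nine months.

Spend the first two months expanding the cells, testing for mycoplasma, sequencing the whole mtDNA and measuring complex III activity against citrate synthase. Meanwhile, obtain 143B TK-negative rho-zero cells, ideally from a lab that can teach you the fusion. Enucleate the fibroblasts with cytochalasin B and centrifugation, fuse with PEG, and select in bromodeoxyuridine without uridine, using dialysed serum. A severe complex III defect can itself make cells depend on uridine, so keep a parallel plate with 50 µg/ml uridine and pyruvate, and screen those clones for mtDNA.

Allow three months to obtain clones and confirm their genotype, nuclear identity and recovered copy number. Compare at least three patient clones with clones from two or three haplogroup-matched donors, measuring complex III activity, respiration, growth in galactose and assembly on blue native gels. Matching matters because cybrids transfer every variant in that mtDNA, so they cannot alone single out yours.

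Yeast fills that gap, because the exact substitution can be introduced into mitochondrial cytochrome b and compared with an isogenic control. It requires biolistic mitochondrial transformation, which few yeast labs do, so ask next door now. If they or a specialist collaborator can make the strain, run it in parallel and test growth on glycerol at 30 and 36°C, plus complex III activity. Check that the surrounding residues are conserved too, and remember that a normal yeast result would not clear the variant.

I'd make yeast the lead if the fibroblasts grow poorly or show no defect, since cybrids may then be uninformative. Mitochondrial base editing is worthwhile only if the change is an accessible transition without troublesome bystanders. Before spending anything, check MITOMAP, gnomAD and maternal relatives, as a homoplasmic variant that is common in the patient's haplogroup is probably benign.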